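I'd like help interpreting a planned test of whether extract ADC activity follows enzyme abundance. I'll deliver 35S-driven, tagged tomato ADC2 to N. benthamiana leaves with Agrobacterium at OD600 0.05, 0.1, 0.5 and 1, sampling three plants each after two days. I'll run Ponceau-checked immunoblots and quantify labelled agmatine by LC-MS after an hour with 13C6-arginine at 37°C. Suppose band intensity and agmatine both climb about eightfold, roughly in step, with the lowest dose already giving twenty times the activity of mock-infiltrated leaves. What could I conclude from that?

Let's ask what else we add along with the gene. Agrobacterium can provoke defence responses, including the leaf's own ADC, and that could rise with dose. But our activities run from 20 to about 160 times mock. Host induction of a few-fold would barely register. To explain the trend, it would need to exceed roughly a hundredfold and happen to track the tagged band, which is unlikely. The bacteria contribute too little protein to be a plausible major source themselves.

The infiltration buffer and wounding are shared with the mock, so they cannot explain the gradient. The carbon label barely affects turnover and separates new product from existing leaf agmatine. Leaf arginine could dilute that label, and 37°C could cost some activity, but both should act similarly across doses. Serious substrate depletion would flatten the response, which we don't see.

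We can conclude that extract ADC activity follows tagged ADC2 abundance roughly proportionally over this eightfold range, with the introduced enzyme supplying most of it. Activity per unit of enzyme is therefore about constant under these assay conditions. An empty-vector infiltration at OD600 1 would quantify the host contribution, but is unlikely to change that reading.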